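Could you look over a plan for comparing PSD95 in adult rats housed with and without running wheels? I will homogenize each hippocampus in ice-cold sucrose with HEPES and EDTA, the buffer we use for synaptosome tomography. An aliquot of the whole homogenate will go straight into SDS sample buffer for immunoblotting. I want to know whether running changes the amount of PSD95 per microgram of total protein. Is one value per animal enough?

An immunoblot band comes from protein that has been solubilized and separated on a gel, so it keeps no record of membrane spacing. Sorting terminals matters when you measure clefts in this kind of homogenate, where those with an open postsynaptic patch can have wider gaps than sealed ones. You are measuring total PSD95, and both kinds properly contribute to it.

Load equal protein amounts, stay within the linear detection range and normalize to a total protein stain. Blot the unsorted homogenate and compare the groups using one value per rat.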